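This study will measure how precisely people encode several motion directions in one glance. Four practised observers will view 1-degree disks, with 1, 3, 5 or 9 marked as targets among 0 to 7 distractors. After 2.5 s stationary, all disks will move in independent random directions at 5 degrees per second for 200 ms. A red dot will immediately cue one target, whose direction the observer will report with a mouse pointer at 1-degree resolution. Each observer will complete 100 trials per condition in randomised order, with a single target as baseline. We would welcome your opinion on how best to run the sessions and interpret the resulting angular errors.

Let's sit in the observer's chair for one trial. We have 2.5 seconds to locate the targets and spread our attention, but no direction information yet. Then everything moves for 200 ms, each disk travelling one degree, its own diameter. That is enough to see direction and too brief for useful pursuit or a tour of the disks. The cue appears at once, and we select one direction and start moving the mouse.

Could we be naming the directions and rehearsing them? To inflate capacity, we'd have to label several before the cue. Each label takes roughly a few hundred milliseconds, and there is no retention interval to use. We might name the cued direction afterwards, but that only preserves something we already encoded visually. Verbal memory is therefore unlikely to matter, and we needn't add articulatory suppression.

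Is the direction still fresh when we report it? Finding the cue takes a moment and setting the pointer perhaps a second or two, so some fading and motor error enter. But once cued we hold just one direction, as in the single-target baseline, which captures most of that cost. Some loss while selecting among nine targets is possible, so we should describe the result as precision available at immediate report.

We can run the study as planned, with central fixation, fixed viewing distance, comparable eccentricities across conditions and short, self-paced blocks. We then calculate signed errors wrapped to ±180 degrees and plot each observer's circular spread against target number, separately for each distractor count. We should expect the smallest errors with one target, broader errors as targets increase, and probably a smaller cost from distractors. At high loads, we should check whether the tails reflect guesses or reports of another disk, remembering that uniformly random answers give a mean absolute error of 90 degrees. The rise above baseline is a reasonable measure of the cost of visually encoding several directions at once.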